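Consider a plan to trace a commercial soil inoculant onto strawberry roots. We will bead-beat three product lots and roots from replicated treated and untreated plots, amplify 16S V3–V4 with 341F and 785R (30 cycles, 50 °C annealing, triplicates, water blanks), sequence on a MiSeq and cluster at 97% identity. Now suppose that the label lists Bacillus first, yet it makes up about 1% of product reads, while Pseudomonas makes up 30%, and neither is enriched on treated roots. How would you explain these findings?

Amplicon profiling works best on ordinary vegetative bacteria, and it assumes that cells match the primers, release DNA comparably and supply most of the template.

Primer bias would need to be about thirtyfold just to bring Bacillus level with Pseudomonas. Both genera match 341F and 785R well, and annealing at 50 °C tolerates mismatches, so this is unlikely. Ribosomal operon copy number tends to favour Bacillus.

Lysis deserves more attention because commercial Bacillus is usually supplied as spores. Bead-beating does break spores, though incompletely, so a severalfold undercount is plausible. Closing the whole gap would require only about 3% relative recovery, which is unlikely with vigorous beating. DNA from dead Pseudomonas could widen the gap, since sequencing does not measure viability.

Roots bring plastid and mitochondrial DNA that these primers amplify, reducing bacterial depth. They also carry native Bacillus and Pseudomonas that 97% clusters merge with product strains. Substantial colonization should still show, but a small introduced population could be hidden.

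The likeliest explanation is that Pseudomonas DNA really does outweigh Bacillus DNA in the product, with 1% somewhat understating the spores, and that neither becomes a major addition to the established root community. Label order need not reflect abundance, and composition can shift during fermentation and storage. Before disputing the label, plate the product with and without heating at 80 °C for ten minutes, and spike in counted spores to measure extraction recovery. Strain-specific qPCR on roots would test for low-level persistence.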